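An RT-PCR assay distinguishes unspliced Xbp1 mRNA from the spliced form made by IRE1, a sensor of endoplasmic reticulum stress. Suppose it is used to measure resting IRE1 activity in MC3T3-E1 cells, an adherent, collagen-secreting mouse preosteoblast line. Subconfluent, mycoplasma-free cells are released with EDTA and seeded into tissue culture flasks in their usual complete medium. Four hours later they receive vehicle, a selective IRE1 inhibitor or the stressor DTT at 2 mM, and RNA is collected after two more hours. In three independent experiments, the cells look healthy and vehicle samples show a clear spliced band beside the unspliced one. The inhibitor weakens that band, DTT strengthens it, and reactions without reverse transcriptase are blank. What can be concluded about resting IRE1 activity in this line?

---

Your controls make a good case that the band is real. Blank reactions without reverse transcriptase exclude genomic DNA and carried-over product, while weakening with the inhibitor and strengthening with DTT tie the signal to IRE1. Incomplete loss after two hours is unsurprising, because previously spliced mRNA takes time to decay. Hybrids between spliced and unspliced PCR strands can distort band ratios, but they need spliced product to form, so they would not invent the signal.

Infection, crowding and starvation are also unlikely causes, since the cells are mycoplasma-free, subconfluent and in complete medium. Collagen secretion could well impose a steady folding load, which makes basal activity believable, but does not show that this is what you measured.

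The timing matters more. Treatment begins four hours after seeding, and RNA is collected at six. In that interval, the cells have lost their matrix contacts, had their external calcium chelated, and begun attaching, spreading and rebuilding matrix. Avoiding trypsin spares surface proteins but removes none of those demands. Calcium disturbance and renewed membrane and protein production can all engage IRE1, which splices Xbp1 within tens of minutes, and the product can persist for hours. A temporary response to replating could therefore still be visible at harvest in cells that look perfectly healthy. It would weaken with the inhibitor and strengthen with DTT just as true basal activity would. Every flask shares this history, so neither the vehicle control nor three repeats can separate the explanations.

What you can conclude is that IRE1 is active, and can be stimulated further, in recently replated MC3T3-E1 cells. Resting activity remains undetermined, and I think there is a considerable risk that this design overstates it. Compare the six-hour samples with cultures left undisturbed for 24 and 48 hours, kept subconfluent and given no fresh medium just before harvest. If the spliced fraction settles at a stable, detectable level, that plateau is the one to call resting.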